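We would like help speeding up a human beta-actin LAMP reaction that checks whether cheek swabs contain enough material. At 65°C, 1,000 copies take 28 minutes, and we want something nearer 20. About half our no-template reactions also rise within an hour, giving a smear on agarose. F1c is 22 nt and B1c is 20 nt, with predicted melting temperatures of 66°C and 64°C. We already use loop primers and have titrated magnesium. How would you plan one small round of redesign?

The stems in a LAMP product form when a strand folds back on itself, which probably makes them more stable than ordinary melting calculations predict. F1c and B1c therefore often work well below the recommended 65°C Tm, and shorter primers may misfold and interact less. Another round of 20-22 nt designs could miss your best assay, so use this round to shorten both stems together.

1. Keep F2, B2, the outer primers, the loop primers and the reaction conditions fixed.

2. Take bases off the 5′ ends of FIP and BIP to make four matched pairs. Both stems should be near 17 nt and 57°C in the first, 15-16 nt and 52°C in the second, 14 nt and 47°C in the third, and 12 nt and 40°C in the fourth. Include the fourth, since some assays only become clean that low. Around 10 nt, expect to lose speed.

3. Get those Tm values from a nearest-neighbor calculation on the stem alone. AT-rich stems need extra bases, and calculators disagree by several degrees.

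4. Examine the complete FIP and BIP closely for dimers, as they are your longest and most concentrated oligos.

5. Run replicate positives and no-template controls for 90 minutes. Test every pair, because the trends are uneven. Include your original if there is room.

6. Classify each pair by its worst control. From best to worst, the classes are minimal signal, weak endpoint signal, amplification after 45 minutes and amplification before 45 minutes.

7. Select the fastest pair in the best class reached, even if a slightly longer one is quicker. If none is clean, pick a new target site.

8. Validate with about 20 negatives and a dilution series in swab matrix. Real products should give ladders on agarose.

The evidence for these ranges is narrow, and your enzyme or mix may shift the optimum. The effect on detection limit is unsettled, so do not skip the dilutions.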